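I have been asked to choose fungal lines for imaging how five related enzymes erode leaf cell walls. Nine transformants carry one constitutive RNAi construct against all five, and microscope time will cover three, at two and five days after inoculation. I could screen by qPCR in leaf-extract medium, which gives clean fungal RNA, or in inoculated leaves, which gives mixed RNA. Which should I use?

The cleaner option has one measurement vouching for a whole set under other circumstances. Treatments often reach a set unevenly, and the untouched members keep the function going. Cells given several premixed plasmids are a reminder: for unknown reasons, expressing one doesn't guarantee expressing the rest, so each must be scored.

Here the set is my five genes. If two stay active in the leaf, the walls may erode normally, and my images would understate what the family does.

I'll use leaves, because silencing by these constructs depends on conditions. A target strongly reduced in extract can exceed wild type in the host. I'll inoculate all nine lines, wild type and empty vector in triplicate, and harvest on both imaging days. Fungus-specific reference genes will handle the mixed RNA. Then I'll compare each target with same-day wild type and choose on the five separate values.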